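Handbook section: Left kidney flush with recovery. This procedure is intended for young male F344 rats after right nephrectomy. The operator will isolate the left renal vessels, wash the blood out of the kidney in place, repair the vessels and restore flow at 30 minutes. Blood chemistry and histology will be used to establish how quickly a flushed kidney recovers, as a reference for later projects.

1. Use histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C, because urea rises less over the first three days than with saline. Cold saline seems protective but causes worse, longer injury than clamping alone, possibly in part through the added surgery.
2. Include unflushed rats with identical vessel incision and repair, and a 4 °C saline group when first setting up. Results differ between labs, so we must check the pattern here.
3. Add shams and clamp-only rats. Normal shams and clamp-only recovery by day 3 confirm that the model is working.
4. Match ischemia time and flush pressure, since either could distort the comparison.
5. Estimate the day 1 difference, d, and standard deviation, s, in a pilot. Use about 16(s/d)² + 1 rats per group, plus losses, for 80% power at a two-sided α of 0.05.
6. Measure creatinine and urea at baseline and on days 1, 3 and 5, and score necrosis blind on days 3 and 5, to capture slow recovery.
7. Examine the surgery if all three vessel-repair groups do worse than clamping alone. Otherwise, adopt HTK with an unflushed control as the reference.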